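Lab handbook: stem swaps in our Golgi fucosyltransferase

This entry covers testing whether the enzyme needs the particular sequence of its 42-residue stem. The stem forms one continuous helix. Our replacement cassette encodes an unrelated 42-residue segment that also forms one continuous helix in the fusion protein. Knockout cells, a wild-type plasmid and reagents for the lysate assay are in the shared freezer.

1. Compare the two structures. Equal residue counts mislead when a flexible linker replaces a helix, because the linker can reach over twice as far. That case calls for several lengths. Here a helix replaces a helix, so equal counts give about equal spans.
2. Use the 42-residue cassette as it stands, since it already controls for length.
3. Assay it beside wild type in knockout cells, dividing activity by enzyme abundance because expression varies.
4. Read the comparison directly. Full rescue means that activity does not need the native sequence under these conditions.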